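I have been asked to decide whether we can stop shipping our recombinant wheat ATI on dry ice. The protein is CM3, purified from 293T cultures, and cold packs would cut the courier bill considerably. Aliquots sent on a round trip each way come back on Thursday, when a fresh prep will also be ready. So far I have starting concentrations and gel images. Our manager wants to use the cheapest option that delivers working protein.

I should base the shipping decision on α-glucosidase inhibition, the best-supported function of CM3 from this host. Human-cell CM3 can leave both amylase and trypsin uninhibited, as can Pichia-made 0.19, CM1 and CM3, so those assays could make both parcels look ruined. Support for glucosidase is limited, so I will first check that fresh protein slows p-nitrophenyl-α-D-glucopyranoside hydrolysis dose-dependently against matched buffer. Then I will titrate each returned sample and calculate 100 × IC50(fresh) / IC50(shipped). Cold packs are acceptable if they preserve about as much activity as dry ice.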